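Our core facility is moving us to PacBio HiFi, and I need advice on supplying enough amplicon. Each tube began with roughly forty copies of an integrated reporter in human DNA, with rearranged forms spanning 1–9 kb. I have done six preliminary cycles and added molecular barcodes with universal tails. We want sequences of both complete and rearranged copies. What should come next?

Keep all sizes together and run four ten-cycle LongAmp rounds with universal primers, extending at 65°C for ten minutes. After each, purify with 1.0× beads and elute in 30 µl, using 10 µl to start the next round in fresh mix.

One uninterrupted PCR may yield too little. Multiplying assumed efficiencies over forty cycles predicts that small amplicons will take over, yet purified rounds generally retain the long ones, whichever instrument reads them. Support for this schedule is limited, so inspect a fragment trace, and separate sizes only if long products are absent.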